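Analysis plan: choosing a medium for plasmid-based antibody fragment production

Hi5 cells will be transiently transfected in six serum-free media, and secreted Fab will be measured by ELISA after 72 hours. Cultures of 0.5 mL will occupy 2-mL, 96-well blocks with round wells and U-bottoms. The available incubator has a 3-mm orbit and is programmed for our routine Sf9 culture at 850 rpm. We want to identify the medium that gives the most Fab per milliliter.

The program will be changed to 1,200 rpm before any yields are collected. Hi5 cells tend to settle and grow poorly in these wells at speeds adequate for healthy Sf9. Acceleration scales with rpm squared, so 850 rpm provides only half that of the intended setting, and the ranking could reflect how cells survive in a sediment.

Because the recommended speed comes from one laboratory's baculovirus work, we will verify it with transfected Hi5 at 1,000, 1,200 and 1,400 rpm. On stopping the shaker, we will immediately inspect the bottoms and sample the upper liquid, then resuspend and sample again. A higher second count indicates settling. An acceptable speed must leave no sediment in any medium, preserve viability and keep the seal dry.

The screen will run under breathable seals at 27 °C and about 70% relative humidity. Media will be ranked by mean Fab concentration across independent transfections, and the leaders will be checked in flasks. Runs showing sediment will be repeated before they enter the analysis.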